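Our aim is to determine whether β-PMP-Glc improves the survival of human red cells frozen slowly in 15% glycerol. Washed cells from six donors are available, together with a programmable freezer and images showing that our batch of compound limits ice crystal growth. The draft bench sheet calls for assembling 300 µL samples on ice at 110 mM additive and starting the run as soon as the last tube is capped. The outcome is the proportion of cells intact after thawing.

The bench sheet will be amended so that the primary samples spend 10 minutes at room temperature before cooling. This choice can decide the direction of the result. With that pause, the additive should raise integrity by roughly 10–20 percentage points. Under the draft procedure, it is likely to lower integrity by as much.

Exposure. Tubes will be started at intervals so that each receives its assigned time. Secondary arms will complete a grid of 0, 5, 10 and 30 minutes at both 0°C and room temperature. Every arm will have a glycerol-only partner from the same donor. The grid is needed because the recommended window comes from a single laboratory and longer contact can reduce protection.

Dose. We will also run 55, 80, 150 and 220 mM, treating concentration as a category. Both halving and doubling may reverse the benefit, so a linear trend would mislead.

Freezing. Ice will be seeded at −5°C. After a five-minute hold, samples will descend at 1°C/min to −50°C and then go to −80°C. Early transfer is prohibited because faster freezing helps the control and can conceal an effect. Duplicates will be thawed from −50°C to separate cooling injury from later injury.

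Measurement. Samples will be thawed at 37°C. Percent integrity equals 100 × [1 − (1 − H) × S/T], where H is fractional hematocrit, S is supernatant hemoglobin and T is total hemoglobin. We will also assay methemoglobin, since free para-methoxyphenol can leave cells intact while oxidizing nearly all their hemoglobin.

Analysis. The primary estimate will be the mean within-donor difference from control at 110 mM and 10 warm minutes, with a 95% confidence interval. Warm and cold arms will never be pooled. Neither the ice images nor low hemolysis before freezing will count as evidence of protection. Conclusions will not extend to deglycerolized cells or transfusion.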